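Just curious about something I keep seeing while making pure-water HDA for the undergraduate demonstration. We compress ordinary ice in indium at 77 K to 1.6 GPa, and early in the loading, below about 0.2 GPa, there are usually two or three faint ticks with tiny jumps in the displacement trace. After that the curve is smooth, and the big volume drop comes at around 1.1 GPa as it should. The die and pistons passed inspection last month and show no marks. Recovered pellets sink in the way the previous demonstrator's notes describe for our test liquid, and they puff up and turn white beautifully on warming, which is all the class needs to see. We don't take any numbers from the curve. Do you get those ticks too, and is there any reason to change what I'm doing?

Faint ticks at that stage are normal, and I see no reason to change anything. Ice at 77 K is brittle, so it cracks and settles as the load closes up voids. The indium is also being pushed into the remaining gaps, and the piston can stick and slip slightly as everything seats. Any of these gives a tick and a tiny jump in displacement.

All of that is over long before amorphization begins, so it has no bearing on the product. A smooth curve afterwards, the volume drop near 1.1 GPa, and pellets that sink and then puff up white are just what you expect from good HDA. With a clean inspection and unmarked pistons, there is nothing pointing to a problem with the die either.

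If you would like a tidier trace to show the class, load slowly to about 0.2 GPa and pause for a minute before continuing. Precompressing to about 0.5 GPa, backing off and then starting the recorded run also gets most of the settling out of the way while staying well below the transformation. Both are purely cosmetic.

I would only unload and inspect if the pattern changed, with loud bangs or large jumps at high load, a piston that binds or tilts, or fresh scoring. Keeping one of your present traces with the demonstrator's notes, with the ticks marked as normal, will give the next person a useful reference.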